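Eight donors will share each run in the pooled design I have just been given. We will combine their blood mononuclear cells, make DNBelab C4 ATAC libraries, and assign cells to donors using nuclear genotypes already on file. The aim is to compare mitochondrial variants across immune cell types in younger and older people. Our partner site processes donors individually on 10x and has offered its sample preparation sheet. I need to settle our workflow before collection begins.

Pooling changes how I identify cells, but their DNA still has to amplify in C4 droplets. That makes the partner's formaldehyde fixation the wrong default. I could end up with only a tenth or two of fragments from mitochondria, possibly because crosslinks get in the polymerase's way. Donor assignment might work perfectly while the variants we care about go undetected.

I am specifying methanol, which should push the share toward half or above and strengthen transcription start site enrichment. Each donor's washed cells will spend 10 minutes on ice in 1 mL of precooled absolute methanol. I will rinse with cold PBS, permeabilize for 10 minutes on ice with 0.1% NP-40 as the only detergent, and wash three times. Only then will I count and pool.

Stray mtDNA worries me in a pool, because one person's inherited allele could resemble another's somatic mutation. A human–mouse control should show contamination below 1%.

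Since the supporting evidence is sparse, I will measure recovery on spare blood cells first. It gives me no grounds to ask the 10x site to switch.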